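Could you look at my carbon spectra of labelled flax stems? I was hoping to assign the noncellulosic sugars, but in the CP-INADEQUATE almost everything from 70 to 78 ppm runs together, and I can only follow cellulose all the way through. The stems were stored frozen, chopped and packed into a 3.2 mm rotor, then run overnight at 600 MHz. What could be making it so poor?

Most likely, CP is hiding the sugars you want. It favours rigid cellulose, which dominates flax, while the mobile galactan and other pectins give little signal.

Run a direct-excitation refocused INADEQUATE overnight near room temperature, with a 2 s recycle delay and echo delays of about 2 to 3 ms. Trace inwards from resolved signals, such as galactan C4 near 78 ppm and arabinan C1 near 108 ppm.

First, compare quick 1D CP and direct spectra. Extra sharp peaks in the direct spectrum mean you can go ahead. If both are broad, the stems may have dried in storage, so add a few microlitres of water. If that fails, check decoupling, magic angle and shims.

For rigid xylan and mannan, try a 30 to 50 ms CP-PDSD.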